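Anyone mapping proteins on ribosomes would assume that stalling the ribosomes harder preserves more of their partners. Yet strong or prolonged drug treatment can reduce a partner's signal, probably because the cell reacts by shutting down the start of translation.

Plant scientists face something similar when they use bacteria to deliver reporter genes into cotton. The delivery itself switches on wound-responsive genes, so activity credited to a promoter's normal regulation may reflect infection. Each preparation disturbs the state it was meant to reveal.

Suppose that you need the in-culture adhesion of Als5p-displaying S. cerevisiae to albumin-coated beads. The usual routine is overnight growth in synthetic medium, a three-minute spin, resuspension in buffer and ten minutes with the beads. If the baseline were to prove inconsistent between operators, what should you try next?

Look first at whatever is done to live cells between culture and measurement, because cells can respond to it within minutes. Harvesting sits where the drug and the bacteria sit above, although its stimulus is force, which probably clusters Als5p. It may or may not explain the inconsistency, but even perfectly uniform washing could leave everyone agreeing on an inflated baseline. Milder treatment helps with ribosomes and seedlings, whereas slower spins are unproven here.

One spin with gentle resuspension can lift initial adhesion about 1.7-fold without vortexing, so remove that step.

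1. Grow cells in synthetic medium with 50 mM MOPS, pH 5.5.
2. Swirl, and slowly transfer 1 mL directly to each tube.
3. Add one bead per ten cells, and shake at 170 rpm for at most ten minutes.
4. Rehearse any essential buffer exchange in the culture's own medium, accepting it only if binding matches that of never-centrifuged cells.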